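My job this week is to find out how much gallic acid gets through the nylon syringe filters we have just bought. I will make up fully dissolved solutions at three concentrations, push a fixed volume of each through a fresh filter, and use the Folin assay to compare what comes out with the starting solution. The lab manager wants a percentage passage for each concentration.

Does the order need changing? With cloudy sea buckthorn extract I would develop the colour before filtering, because clearing it first lowers Folin values by something like a fifth to a third. Here, though, the concentration in the filtrate is the very thing requested. Any gallic acid the membrane holds back belongs in my answer, and reacting first would test passage of the blue product instead. I'll filter as planned, react the filtrates alongside their starting solutions, read at 760 nm, and report 100 times the filtrate concentration divided by the starting concentration.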